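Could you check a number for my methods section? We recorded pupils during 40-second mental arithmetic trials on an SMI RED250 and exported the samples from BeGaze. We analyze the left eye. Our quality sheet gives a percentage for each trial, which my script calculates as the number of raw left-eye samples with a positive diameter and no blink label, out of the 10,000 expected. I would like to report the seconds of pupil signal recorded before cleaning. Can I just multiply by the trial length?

Yes, multiply each percentage, as a fraction, by 40 seconds, so that 95% gives 38 seconds. Then report the median and minimum across retained trials.

That multiplication misleads when the percentage is SMI's own tracking ratio, which does not count time labeled as blinking as lost, even when the supposed blink is a long dropout. Your percentage comes from counting actual diameters in the analyzed eye against the full trial length. Blinks and dropouts have both already lowered it, so it needs no correction.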